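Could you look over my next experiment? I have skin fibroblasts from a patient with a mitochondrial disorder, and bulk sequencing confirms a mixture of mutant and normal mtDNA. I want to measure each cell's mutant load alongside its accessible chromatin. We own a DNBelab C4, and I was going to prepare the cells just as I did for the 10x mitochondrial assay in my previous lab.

Carrying over the 10x recipe means using formaldehyde, which recovers mtDNA poorly on C4, perhaps because crosslinks hinder amplification after encapsulation. Instead, fix your washed, whole fibroblasts in 1 mL of precooled absolute methanol on ice for 10 minutes. Wash with cold PBS, permeabilize with 0.1% NP-40, wash again and tagment. Expect a severalfold larger mitochondrial share and sharper signal at transcription start sites. Support for this is narrow and cell types differ, so verify both measures on one flask before committing the rest.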